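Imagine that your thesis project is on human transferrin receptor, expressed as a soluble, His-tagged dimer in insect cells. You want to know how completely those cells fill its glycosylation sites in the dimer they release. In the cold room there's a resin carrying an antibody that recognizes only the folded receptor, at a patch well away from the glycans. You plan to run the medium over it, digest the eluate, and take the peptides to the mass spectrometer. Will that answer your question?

It will tell you about the eluate. To speak for all the secreted dimer, you need another preparation beside it.

Here is why I'd bother. Purify the soluble HIV envelope trimer BG505 with the antibody PGT145, and a few sites come out more than 20% higher in occupancy than if you use the tag and a sizing column. Some are nowhere near where the antibody binds. Perhaps the antibody pulls out the better-glycosylated trimers, or perhaps sparsely glycosylated monomers and dimers contaminate the tag-purified sample.

Does that carry over to your receptor in insect cells? It might, and it might not. So take one batch of medium, put half on the antibody, and put half through nickel resin and size exclusion, keeping the dimer. That gives you a second estimate, which isn't automatically a better one. Compare them one site at a time, because averaging dilutes a local gap. If they match within error, keep your convenient resin. If they differ, and differ again in the next batch, put both numbers in your thesis, each under the name of its route.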